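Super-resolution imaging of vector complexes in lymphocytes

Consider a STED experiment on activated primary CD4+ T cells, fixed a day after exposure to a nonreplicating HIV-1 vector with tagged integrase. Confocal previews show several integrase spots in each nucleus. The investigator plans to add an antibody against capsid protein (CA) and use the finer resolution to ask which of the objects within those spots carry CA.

A nuclear capsid is wrapped in host CPSF6, which shields it from antibodies. Better optics cannot recover a label that never bound, and a shielded capsid looks uncoated. In primary CD4+ T cells and SupT1 cells, efficient labeling requires both the competitor PF74 and methanol extraction. Either is enough in HeLa-derived cells, and the reason for the difference is unknown.

1. Establish the conditions with four samples given PF74, methanol, both or neither. Verify that the integrase tag tolerates methanol and that PF74 clears CPSF6 without changing extranuclear CA. Judge success by nuclear CA itself, since neither CPSF6 loss nor bright cytoplasmic particles prove access.
2. At 22 hours, give living cells 15 µM PF74 for 2 hours at 37°C, with DMSO in parallel. Test shorter exposures and keep the shortest that works.
3. Settle the cells on coated coverslips without removing the drug. Fix for 15 minutes in 4% formaldehyde and rinse.
4. Immerse in ice-cold methanol for 10 minutes. Detergent should not be assumed equivalent.
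5. Rinse in PBS, block, and apply the primary antibody and a STED-compatible secondary.
6. Define objects in three dimensions from integrase, retaining those without CA. Compare counts per nucleus with DMSO, as laboratories differ on whether PF74 makes spots vanish.
7. Divide each object's mean CA signal by the average of glass-bound virions in the identically stained DMSO sample. In confocal previews, expect about 0.5 at the nuclear envelope, while nuclear clusters may exceed 1.

These images reveal the presence of CA in a perturbed specimen. PF74 can open capsids within an hour in some cell lines, expose viral DNA and move complexes out of speckles. Native integrity, DNA exposure, position and CPSF6 association must therefore come from untreated preparations. Evidence for the double requirement covers only SupT1 and activated primary CD4+ cells, so repeat step 1 for anything else, including macrophages.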